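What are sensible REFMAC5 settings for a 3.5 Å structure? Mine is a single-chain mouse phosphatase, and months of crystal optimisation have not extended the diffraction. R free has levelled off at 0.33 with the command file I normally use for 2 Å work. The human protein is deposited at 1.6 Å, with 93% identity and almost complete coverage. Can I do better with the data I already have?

Data like yours arise when molecules are imperfectly ordered in the crystal, so the high-angle reflections fade and few observations remain per atom. Extra restraints help, but not every addition does.

In particular, look for riding hydrogens carried over from your 2 Å file, and turn them off with MAKE HYDROGEN NO. People assume that atoms with no refined parameters cannot hurt. Past 3 Å in REFMAC5, they more often than not worsen R free, by around half a percentage point. The mechanism is unsettled and newer releases may behave differently, so refine once each way if in doubt. Do not clamp the X-ray weight to a small value either, as the automatic choice is normally better.

Now have ProSMART generate restraints from the human structure and use two consecutive runs. The first lasts 40 cycles, has no jelly-body term, and takes EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. The second continues for 20 cycles with jelly-body sigma 0.01 and no external restraints. This imports good geometry and then releases the pull towards the human coordinates, which a combined run never does. Afterwards, inspect the Ramachandran statistics and difference density.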